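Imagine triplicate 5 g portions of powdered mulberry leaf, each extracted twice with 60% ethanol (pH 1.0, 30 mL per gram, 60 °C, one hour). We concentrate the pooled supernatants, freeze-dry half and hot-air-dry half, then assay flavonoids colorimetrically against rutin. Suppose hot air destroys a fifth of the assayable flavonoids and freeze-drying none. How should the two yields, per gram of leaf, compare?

Warm, acidified aqueous ethanol penetrates powdered leaf and dissolves its flavonoids. Each 5 g portion receives 150 mL per round, far more than the powder can retain, so most of the dissolved material leaves with the first supernatant and the second round collects much of the rest. After drying, the colour reaction measures the surviving flavonoids as rutin equivalents, which we divide by the mass of leaf represented.

We might wonder whether two rounds leave enough in the residue to distort the result. Some will remain, lowering the absolute yields, but to alter the comparison that loss would have to differ between the drying treatments. Here we divide the extract only after pooling and concentrating it, so both halves share exactly the same extraction. If, for illustration, we recovered 90% of the leaf's flavonoids, the final yields would correspond to 90% and 72% of its content. If we recovered only 70%, they would be 70% and 56%. The ratio is 0.8 either way, and a third extraction would not change it.

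The hot-air-dried yield should therefore be about 80% of the freeze-dried yield per gram of leaf, with each half counted as representing 2.5 g of starting powder. Put the other way, freeze-drying gives about 25% more. If the freeze-dried half gave 30 mg of rutin equivalents per gram of leaf, we would expect about 24 mg from the hot-air-dried half.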